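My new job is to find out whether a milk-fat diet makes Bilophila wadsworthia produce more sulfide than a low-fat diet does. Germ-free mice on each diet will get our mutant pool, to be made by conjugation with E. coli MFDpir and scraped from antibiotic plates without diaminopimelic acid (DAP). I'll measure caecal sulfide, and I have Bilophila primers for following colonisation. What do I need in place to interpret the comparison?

The natural first move is to confirm colonisation by qPCR, divide sulfide by Bilophila load and compare diets. But mice given only this sort of library can end up with E. coli in their stool DNA, even with DAP left out of the selection. My primers would never show it, and I might be calling the output of two species a Bilophila response.

First, I'll plate the very suspension I intend to gavage, with and without DAP, and incubate it in air so that Bilophila cannot grow. MFDpir goes on parallel plates as my positive control. I'll identify any colonies, test them for pir, and note the volume plated so I can calculate a detection limit.

Second, if that preparation fails, I'll hold it back. For pir-positive colonies, adding an unrelated counterselection that Bilophila tolerates seems worth a go, though I'll only believe it has worked after fresh plates come up clear.

Third, I'll culture stool in the same way from library-only mice on both diets, including on the day I sample sulfide. A clean dose doesn't settle what the animals carry.

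Fourth, I'll save stool for shotgun profiling, remembering that it counts DNA from dead cells too. Each species' relative abundance multiplied by the total cells per gram from flow cytometry will give me an estimate of its load on each diet.

Then I can decide what to claim. With no E. coli in dose or mice, I'll compare diets and include the detection limit. Any animals I can't test will be described simply as given the library, with purity unconfirmed. If E. coli is there, it might influence sulfide or might do nothing, and its abundance won't tell me which. In that case I'll write up a mixed exposure and rerun both diets with a pure culture or a verified clean pool before attributing the difference to Bilophila.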